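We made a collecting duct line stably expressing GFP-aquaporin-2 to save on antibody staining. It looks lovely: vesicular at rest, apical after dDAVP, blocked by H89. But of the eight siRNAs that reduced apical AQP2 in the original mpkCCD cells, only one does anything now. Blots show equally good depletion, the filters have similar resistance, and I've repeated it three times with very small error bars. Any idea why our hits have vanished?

My best bet is that seven of your hits reduce AQP2 expression. In mpkCCD cells, endogenous AQP2 depends on dDAVP-driven transcription, so anything that weakens this also lowers apical staining. Assuming your GFP-AQP2 has a constitutive promoter, it bypasses that regulation while still passing the dDAVP and H89 trafficking controls.

To check, repeat the eight knockdowns in the original cells and measure AQP2 mRNA and total protein alongside the apical signal. Your old images may already show whether whole cells were dimmer. Lower mRNA points to transcription or message stability, and lower protein alone to translation or turnover. Normal total protein with a smaller apical fraction means a real trafficking defect.

In that last case, the reporter is probably masking it through overexpression, so sort for dim cells and try a submaximal dDAVP dose. The tag could also alter sorting, particularly at the C terminus, where it blocks the PDZ-binding motif. If the line is clonal, test a second clone or a pool.

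Keep the original cells and antibody as your reference, and confirm the hits with independent siRNAs, since good depletion doesn't exclude off-target effects. The survivor is your best trafficking candidate, and the other seven may be perfectly good regulators of AQP2 abundance.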